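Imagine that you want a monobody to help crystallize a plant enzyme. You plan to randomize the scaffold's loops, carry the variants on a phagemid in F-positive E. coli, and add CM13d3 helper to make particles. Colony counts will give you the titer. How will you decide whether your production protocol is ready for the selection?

You might test only the parent scaffold, but remember RECK CC4, whose libraries fall several logs below their parent after CM13d3 superinfection. We don't know whether monobodies do that. So superinfect small duplicate cultures of your library and its parent together, and titer them. If the numbers are comparable and cover your diversity, carry on. If the library is far lower, try what works for CC4, electroporating the plasmids into DH5alpha that already has the helper. Move production there if the titer rebounds and you get about three transformants per clone.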